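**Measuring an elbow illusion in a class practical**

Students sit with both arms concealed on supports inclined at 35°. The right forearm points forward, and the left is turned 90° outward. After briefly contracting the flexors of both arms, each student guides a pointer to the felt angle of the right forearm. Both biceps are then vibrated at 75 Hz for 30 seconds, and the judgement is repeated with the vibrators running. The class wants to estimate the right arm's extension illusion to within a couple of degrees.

Subtract the vibrated judgement from the baseline judgement and report the result without adjustment. With angles measured above horizontal, a positive value means that the elbow felt more extended. For example, settings of 36° and 25° would give an illusion of 11°.

Vibration of the opposite biceps becomes a concern when the forearms lie parallel in front of the body. It then lessens the illusion by some 2–3°, even in a pointing task, apparently because the nervous system uses the difference between the two arms' signals. Here the left forearm is turned out through a right angle. In that posture its influence largely vanishes, and although the evidence is modest, any remainder should be well below the precision the class needs. No extra conditions are required.

Proceed with ordinary care. Keep the preparatory contraction to three seconds at 30–50% effort, performed at the test angle. Collect at least three trials per student, allowing the baseline to return each time because the illusion outlasts the vibration. Average within students, then give the class mean and its confidence interval.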